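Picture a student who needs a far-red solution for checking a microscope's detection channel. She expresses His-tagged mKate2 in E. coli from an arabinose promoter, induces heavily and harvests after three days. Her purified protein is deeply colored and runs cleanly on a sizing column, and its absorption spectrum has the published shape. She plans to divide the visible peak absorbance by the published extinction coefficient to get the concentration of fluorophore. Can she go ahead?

You may hear heavy induction and far-red fluorescence and start worrying about empty protein. That worry belongs to proteins such as smURFP, which must collect biliverdin made by a co-expressed heme oxygenase. Drive their expression hard and most chains can stay empty, probably because the pigment supply falls behind. There you would measure the loaded fraction by intact mass and try tenfold less inducer.

But look at which protein she has. mKate2 belongs to the GFP family, and it builds its chromophore from its own amino acids, using oxygen. Every new chain brings its own starting material, so there is no biliverdin supply to outrun.

So yes, she can go ahead. She blanks with buffer, reads the visible peak within the instrument's linear range and calculates c = A/(εl), where ε is the extinction coefficient and l is the path length. That estimates the concentration of mature fluorophore, which is what she asked for. She then dilutes the stock and takes it to the microscope, and her induction recipe can stay as it is.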